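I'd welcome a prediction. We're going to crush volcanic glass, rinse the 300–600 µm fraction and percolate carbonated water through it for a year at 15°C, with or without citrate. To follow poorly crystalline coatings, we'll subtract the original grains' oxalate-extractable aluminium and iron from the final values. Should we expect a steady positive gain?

Your calculation treats a processed material as a passive zero. If processing gives a reference its own activity, the effect measured against it can shrink or change sign. A decayed nitric oxide donor, for instance, looks like an ideal blank for brain-slice assays, yet can nearly abolish receptor responses, probably through decomposition products.

Here the processing is crushing, which probably exposes material that oxalate readily dissolves. As percolation strips that away, growing coatings could register as no gain at all.

Be prepared for negative values. Crushed silicate rock, basalt particularly, can release more to oxalate and acetate when fresh and rinsed than after 20 months of weathering. I only suspect the same of your glass, so extract spare columns after two months: a drop would support it. Either way, report starting and final oxalate-extractable pools without equating their difference with coatings. Judge citrate against replicated citrate-free columns leached for the full year, and call that a relative effect.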